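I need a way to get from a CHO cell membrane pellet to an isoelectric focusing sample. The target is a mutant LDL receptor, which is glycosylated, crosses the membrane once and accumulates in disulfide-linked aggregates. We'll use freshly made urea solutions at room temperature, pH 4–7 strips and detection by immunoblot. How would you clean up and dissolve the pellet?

Carbamylation is the customary worry, but fresh, unheated urea keeps it minor. What shapes my choice is that your aggregate is lodged in the very material a clean-up would remove. Taking the bilayer from around such clumps can make them merge into less soluble ones, probably through contacts between bare transmembrane segments. Each of your receptors carries one of these, so a cleaner pellet could mean less receptor on the strip.

In yeast, Triton X-100 washes can enlarge such aggregates until reducing focusing buffer no longer dissolves them. For CHO cells this is only a suspicion, but avoiding it costs little. Rinse without detergent, or not at all, and mix the drained membranes for an hour in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Spin for 45 minutes at 16,000 × g, boil the residue in 4% SDS with DTT, and blot equal proportions of both fractions. Adopt a further wash only if it leaves as much receptor in the supernatant as an unwashed aliquot gives.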